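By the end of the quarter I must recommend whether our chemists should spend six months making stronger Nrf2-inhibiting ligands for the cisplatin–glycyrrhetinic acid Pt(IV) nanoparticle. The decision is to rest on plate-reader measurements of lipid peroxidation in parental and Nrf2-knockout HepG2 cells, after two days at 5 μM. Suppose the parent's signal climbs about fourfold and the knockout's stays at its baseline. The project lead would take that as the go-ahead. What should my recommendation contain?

The case for better inhibitors rests on Nrf2 inhibition driving the response, and that result wouldn't show it. My first suspicion should be that the knockout sees less active drug. Removing Nrf2 alters the reductants that unlock Pt(IV), making slow activation the likely explanation, though reduced uptake and true target loss remain possible. A complete block is unlikely, since this knockout is the more sensitive line in viability at 96 hours.

I'll start with one plate holding both genotypes, treated with vehicle, nanoparticle, free cisplatin, free ligand and cisplatin plus ligand at matched doses. Labs don't agree on how much these knockouts respond to cisplatin, or on whether Pt(IV) requires glutathione, so our own cells must be checked. I'll tabulate unnormalized values too, as the knockout should start high. If neither platinum drug moves it, I'll investigate an assay ceiling or general resistance.

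I expect cisplatin to work in both. That would show headroom without justifying the chemistry, because the particle is endocytosed, carries the ligand and loads parental cells with around tenfold more platinum.

The spending decision really hangs on exposure. I'll request pellets of each genotype at early, middle and final times, split for total platinum and for liquid chromatography–mass spectrometry of intact prodrug and freed ligand. Matching curves would support target dependence. Lower knockout curves would mean adjusting treatment until active-drug exposure matches, then rereading peroxidation.

There is no shortcut through glutathione. It will probably be about halved, but protein cysteines can be the route of reduction, and release by glutathione in buffer wouldn't identify what happens in cells. Nrf2 overexpression can provide a second test, with the caveat that it may protect against oxidation generally.

I'll recommend funding the exposure measurements now and holding the synthesis budget until the response is shown to stay absent at comparable exposure.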